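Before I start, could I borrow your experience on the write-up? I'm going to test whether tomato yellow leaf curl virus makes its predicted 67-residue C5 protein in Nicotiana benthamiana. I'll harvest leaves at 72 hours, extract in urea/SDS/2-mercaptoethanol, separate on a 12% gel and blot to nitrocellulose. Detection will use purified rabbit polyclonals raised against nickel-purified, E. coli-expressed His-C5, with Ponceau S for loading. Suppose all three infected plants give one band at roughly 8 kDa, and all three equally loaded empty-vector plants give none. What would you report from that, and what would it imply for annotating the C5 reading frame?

Let's see, 67 residues at roughly 110 Da each makes about 7.4 kDa, so your band fits, although sizing is approximate that low on a 12% gel. Three positives against three equally loaded negatives make it reproducible and dependent on infection. The empty-vector plants also account for ordinary leaf proteins and the inoculation procedure.

Could the antibody be seeing something else that appears only with infection? That protein would need both to cross-react and to run at C5's size. The nearest familiar viral proteins, C4 and V2, are roughly 11 and 13 kDa and unrelated in sequence, and stray antibodies against the His tag or E. coli proteins have no particular reason to recognise a small, virus-induced plant protein. With one clean band at the predicted position, that coincidence seems unlikely.

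I'd report that anti-C5 antibodies detected an approximately 8 kDa protein in three of three infected plants and no controls at 72 hours. That supports annotating C5 as an expressed, protein-coding reading frame, based on immunoblot evidence in N. benthamiana.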